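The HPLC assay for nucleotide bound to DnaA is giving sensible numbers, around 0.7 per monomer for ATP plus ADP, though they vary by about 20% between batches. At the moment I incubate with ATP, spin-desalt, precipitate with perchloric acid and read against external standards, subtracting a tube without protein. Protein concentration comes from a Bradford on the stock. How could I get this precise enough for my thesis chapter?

I'd start by measuring protein after the spin column. Recovery can easily vary by 20%, especially with something as sticky as DnaA, and using the stock concentration makes every loss look like lower occupancy.

In order of likely benefit:

1. Measure protein and nucleotide in the same eluate. Spin out aggregates, then take triplicate Bradford samples before adding acid. Calibrate once against amino acid analysis of your DnaA, since BSA standards can bias the ratio. Bound nucleotide makes A280 unreliable.

2. Add an internal standard with the perchloric acid to correct for extraction and injection losses. GMP at roughly the expected ATP concentration is reasonable, provided it resolves and is absent from unspiked extract.

3. Standardize loading and desalting. Keep the protein concentration, ATP excess, magnesium, load volume and timing fixed, and work cold. Check once that doubling the ATP and incubation time doesn't raise occupancy.

4. Take some of each prep through the assay without ATP, against a buffer blank. ATP and ADP from the expression host can survive purification, sometimes even urea and dialysis, and your protein-free tube misses them. There may only be traces, but if there's more, report this baseline per monomer alongside total occupancy and subtract it to get the net gain on loading. That gain won't count added ATP that replaced host nucleotide.

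5. Keep acid exposure short. Allow ten minutes on ice, spin, neutralize promptly with potassium carbonate and remove the precipitate cold. Take an ATP standard through the extraction to see how much ADP the handling creates.

6. Check standard concentrations by A259, using 15,400 per molar per cm for both nucleotides. Keep your protein-free blank, and add a second desalting step if it exceeds about 10% of the signal.

To locate the remaining scatter, run one prep through three separate columns on each of three days, injecting one extract twice. Disagreement between injections points to the HPLC, between columns to handling, and between days to calibration or loading. A CV of 5 to 10% is a reasonable target. If one prep repeats well but batches still differ, they probably differ in active fraction, so check for aggregation by gel filtration.

For the chapter, report ATP, ADP and their sum for at least three independent preps, with individual values and the standard deviation. An occupancy of 0.7 is respectable, and may rise once you account for protein losses.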